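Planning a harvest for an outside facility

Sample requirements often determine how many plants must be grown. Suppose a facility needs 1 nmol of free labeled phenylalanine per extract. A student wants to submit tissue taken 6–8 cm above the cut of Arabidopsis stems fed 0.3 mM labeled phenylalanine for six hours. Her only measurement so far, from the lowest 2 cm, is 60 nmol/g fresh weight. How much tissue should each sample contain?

The required mass equals the required amount divided by the local concentration. Above the first 2 cm, expect free label to be 20–30 times lower, probably because the lignifying base intercepts it. At 2–3 nmol/g, she needs up to 0.5 g before extraction losses, whereas the basal value would suggest just 17 mg.

A budget of uptake minus normal consumption would also leave her short, partly because feeding appears to speed lignification. Since evidence for the ratio is limited, she should assay one upper extract before sowing the full batch.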